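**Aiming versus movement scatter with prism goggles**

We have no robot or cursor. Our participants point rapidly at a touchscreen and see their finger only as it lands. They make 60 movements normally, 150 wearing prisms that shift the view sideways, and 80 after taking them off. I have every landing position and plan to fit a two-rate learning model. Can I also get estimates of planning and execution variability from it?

**Best answer:** A fluctuation in the plan carries into the next movement, whereas a slip in execution tends to be followed by a correction the other way. The first therefore raises lag-one autocovariance and the second lowers it, which lets you separate them even when their sizes change.

They may well change when the goggles go on, because the fast process appears to get noisier as its contribution grows. Assuming fixed variances would then exaggerate execution variability at planning's expense.

Use a Kalman-filter likelihood to fit three versions to each participant:

- Hold execution variance at σ² and both states' planning variances at s².
- Change only fast planning variance, to s² + κ²x_f², where x_f is the fast state.
- Change only execution variance, to σ² + λ²(previous error)².

Take landing positions minus the noise-free model trajectory, rather than filter innovations. Plot their variance and lag-one autocovariance over moving 21-trial windows, averaged across participants, beside simulations processed the same way. An early rise in both favors the second version. Falling autocovariance and a sharp variance spike on removing the goggles favor the third. AIC often separates them less clearly. The scaling rests on limited cursor-rotation evidence, so let these plots test it for prisms.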